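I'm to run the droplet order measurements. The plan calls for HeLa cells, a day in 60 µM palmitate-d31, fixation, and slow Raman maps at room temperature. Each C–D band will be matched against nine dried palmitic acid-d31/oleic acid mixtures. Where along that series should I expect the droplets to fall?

Droplets being carried around during a slow scan would be the obvious concern, but these cells will be fixed.

What bothers me is the assumption that they fall along the series at all. Band shape reflects packing, and a blend can contain the right chains without organizing them as a cell does. Varying its ratio may trace a path that never passes through my sample.

That is the known trouble with these two acids, probably because they mix unevenly. My droplets will be ordered, with a narrow band at low wavenumber, and I should expect none of the nine to match. Any best-fit ratio would give me a false equivalence.

I'll make phospholipid standards instead, since DPPC-d62 with DOPC reproduces nearly all the cellular shapes. That means DOPC/DPPC-d62 ratios of 0–8 in half steps, dried from chloroform on calcium fluoride, with ten positions checked on each. I expect other cytoplasm around 2–4 and droplets near 0, and I'll flag droplets peaking below pure DPPC-d62 as off the scale.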